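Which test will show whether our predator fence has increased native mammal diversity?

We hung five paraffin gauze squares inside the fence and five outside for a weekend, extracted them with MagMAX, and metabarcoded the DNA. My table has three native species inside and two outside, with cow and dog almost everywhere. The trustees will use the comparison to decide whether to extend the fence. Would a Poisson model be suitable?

Best answer: Paraffin gauze extracted with MagMAX stands out, because that combination probably misses much of your wildlife. Greasy collectors can lose half or more of the recoverable taxa while still detecting cows and dogs. A Poisson model cannot restore those detections, and a null result could mislead the trustees.

Resample using dry sterile cotton with DNeasy Blood & Tissue. Change both, as cotton's benefit depends heavily on the kit. On each side, hang more than twelve 7.5 cm squares on decontaminated steel rings for two days, then freeze at −20°C. Lyse them whole for an hour without beads, and elute twice with 50 µL, allowing five minutes before the first spin. Run vertebrate primers and human-blocked mammal primers, starting at 40 cycles, then check the bands and pool triplicates.

Compare native mammal accumulation curves at equal effort, sampling further if they keep rising. Evidence for this workflow is limited, so check that it finds known residents. Even then, attributing a difference to the fence requires baseline data or replicated sites.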